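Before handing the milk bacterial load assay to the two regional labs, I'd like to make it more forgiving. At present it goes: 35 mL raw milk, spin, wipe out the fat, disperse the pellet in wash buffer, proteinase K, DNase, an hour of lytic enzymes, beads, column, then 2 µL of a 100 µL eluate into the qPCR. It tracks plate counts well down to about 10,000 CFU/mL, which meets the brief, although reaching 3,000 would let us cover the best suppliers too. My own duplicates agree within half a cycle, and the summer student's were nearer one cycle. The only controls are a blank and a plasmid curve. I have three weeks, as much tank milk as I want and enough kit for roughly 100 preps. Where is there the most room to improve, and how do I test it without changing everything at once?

Your biggest gains are probably in adding EDTA before the first spin and including a whole-cell process control. Untreated milk gives a clotted casein pellet that disperses poorly and probably hinders proteinase K. Early EDTA keeps casein in the supernatant and works better than briefly treating the pellet. At 3,000 CFU/mL, each reaction would receive about 2,000 cells' worth of DNA at full recovery, so losses or background probably set your limit.

1. In week one, spend about 25 preps finding the weakness. Spike a fixed dose of a Gram-positive organism absent from milk, with its own qPCR, into the milk or the washed pellet to locate losses. Check that it survives your DNase step. Dilute existing eluates to test inhibition, and compare low samples with blanks. If they're within about three cycles, tackle reagent background first.

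2. In week two, use about 35 preps on split milk, changing one thing per arm with four replicates. First try 2.3 mL of 0.5 M EDTA (pH 8) and 1.6 mL TE in the 35 mL before spinning (rinsed out before DNase). This might supply the threefold gain you need, though that's uncertain at such low counts. Also try 10 mL of milk for an easier pellet, and 30 and 90 minutes of lysis to test timing tolerance. Trying 5 µL of template costs no preps.

3. In week three, combine the winners. Have you and a novice run both versions in triplicate on three milks, including one near 3,000 CFU/mL, which takes 40 preps with blanks.

Keep changes that bring the novice near half a cycle, recalibrate against plate counts, and have both labs add any EDTA at the same step. If nothing helps, transfer the current method with the process control, recovery limits and photographs of a properly dispersed pellet.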